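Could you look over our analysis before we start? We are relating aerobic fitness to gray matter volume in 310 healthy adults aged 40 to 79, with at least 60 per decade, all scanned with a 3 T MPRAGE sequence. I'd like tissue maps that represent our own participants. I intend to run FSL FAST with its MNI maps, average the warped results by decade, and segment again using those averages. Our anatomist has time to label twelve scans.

Make the first pass prior-free. MNI priors can skew FAST even when they only initialize it, and your decade averages would hand part of that skew back to everyone.

1. Hold out the twelve scans. Segment the remaining bias-corrected, extracted brains in native space without priors, checking for lesions labeled gray matter.
2. Within each decade, equalize gray matter intensity, align rigidly to MNI and average. Iterate nonlinear registration and averaging, coarse to fine, until the root mean square change settles.
3. Warp the partial volume maps with the final transforms and average each tissue.
4. Register these priors to each participant and resegment with `-A` for the maps, `-a` for the transform, and `-P`. Age matching may achieve little unless `-P` keeps the priors active.
5. Compare the twelve with your anatomist's labels using tissue-specific Dice overlap and signed volume differences, including prior-free and MNI-seeded baselines.

Expect gains over prior-free segmentation mainly in gray matter. Support at older ages is indirect, so have several of your oldest participants labeled.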